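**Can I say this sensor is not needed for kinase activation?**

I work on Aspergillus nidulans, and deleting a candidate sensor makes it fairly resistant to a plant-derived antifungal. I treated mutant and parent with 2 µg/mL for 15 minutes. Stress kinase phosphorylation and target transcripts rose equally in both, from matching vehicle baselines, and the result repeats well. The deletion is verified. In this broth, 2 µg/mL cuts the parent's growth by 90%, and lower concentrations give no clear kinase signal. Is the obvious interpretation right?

Yes, the sensor is not required for this response under your conditions.

A responding mutant can mislead you when the drug is applied far above the concentration that inhibits growth. The excess may enter the pathway by a second route and conceal a dependence that holds at lower doses. In that case you would work down through a dose series before deciding anything.

Your treatment divided by the parent's 90% inhibitory concentration is 2/2, or 1, with both values from the same broth. It is also the lowest dose that clearly activates the parent. You are therefore already making the comparison where it should be made, and excess drug does not explain the result.

Go ahead with the ordinary analysis. Calculate each strain's induction over its own vehicle, show the matching baselines, and give the difference between strains with its uncertainty. State the dose, medium, culture age and exposure time. Report the resistance as a separate finding, since a protein can affect growth on a drug without being needed for the acute kinase response.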